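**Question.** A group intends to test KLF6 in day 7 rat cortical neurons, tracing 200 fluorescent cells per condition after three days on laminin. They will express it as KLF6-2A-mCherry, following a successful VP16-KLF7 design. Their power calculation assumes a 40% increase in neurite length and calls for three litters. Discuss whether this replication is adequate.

**Model answer.** The calculation assumes that a protein keeps its full activity when linked to a reporter, because a related protein works that way. Kinship gives no such guarantee, and any activity lost leaves the experiment underpowered.

VP16-KLF7 tolerates this design, but KLF6 may retain only about a third of its effect, a rough figure with no established explanation. Detecting an effect one third the size takes on the order of nine times the replication. Three litters could thus easily yield a false negative.

The group should change the construct before adding animals. They should express untagged KLF6 with its stop codon, and co-transfect a separate EGFP plasmid at one part to four parts KLF6 or EBFP control, with total DNA equal. At least three litters and 200 green neurons per condition, compared as culture means, is then a reasonable design.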